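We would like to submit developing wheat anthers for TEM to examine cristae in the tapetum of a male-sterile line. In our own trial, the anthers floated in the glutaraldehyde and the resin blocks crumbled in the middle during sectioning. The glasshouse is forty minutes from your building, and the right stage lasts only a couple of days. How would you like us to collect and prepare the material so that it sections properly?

Please fix them at the glasshouse, and bring them to us in fixative. Floating and crumbling both suggest that trapped air and the waxy wall kept the solutions out.

Use fresh 2.5% glutaraldehyde and 2% formaldehyde in 0.1 M phosphate buffer, pH 7.2, with about 0.02% Triton X-100, wearing gloves and goggles with proper ventilation. Stage one anther per floret by squashing it. Dissect the other two under fixative and cut them into 1 mm lengths with a new razor, opening the locules.

Apply gentle vacuum with a hand pump and desiccator for five to ten minutes, release slowly, and repeat until they sink. Discard persistent floaters. Fix for two to four hours at room temperature, then overnight at 4°C. They will keep for several days in full vials, cold but never frozen. If you cannot fix on site, bring whole potted plants and dissect here.

We would follow with 1% osmium for two hours, thorough dehydration and graded Spurr's resin over four or five days, then check semithin sections before cutting for TEM.

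Collect about ten anthers per stage from at least three plants, with matching fertile controls. Include a slightly earlier stage, since the sterile tapetum may degenerate prematurely. Give us a week's notice, and send a practice batch first so we can check sectioning.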